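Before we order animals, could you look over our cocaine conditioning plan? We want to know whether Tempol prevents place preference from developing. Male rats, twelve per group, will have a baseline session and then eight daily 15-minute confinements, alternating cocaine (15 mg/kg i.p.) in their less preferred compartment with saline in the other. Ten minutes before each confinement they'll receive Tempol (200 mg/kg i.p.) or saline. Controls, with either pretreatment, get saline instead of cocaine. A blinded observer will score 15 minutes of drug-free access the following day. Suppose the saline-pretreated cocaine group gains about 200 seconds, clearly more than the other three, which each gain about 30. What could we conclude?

Place conditioning works because a rat links a drug's effects to one compartment and later, drug-free, spends more time there. Pairing cocaine with the less preferred side means that some gain is expected from habituation and regression toward the mean alone. Your saline-only group measures that drift, at about 30 seconds, so cocaine's own contribution is roughly 170 seconds.

A pretreatment could cancel that gain by being aversive itself, which is a reasonable thought with 200 mg/kg of Tempol. To do so, however, it would need to be linked more strongly to the cocaine side than to the other. You give it before every confinement, so any pleasant or unpleasant effect is paired equally with both compartments. Your Tempol-only group also checks this directly, and it gains the same 30 seconds as the saline-only group, with no sign of the roughly 170-second shift needed to offset cocaine. Tempol's own motivational effects therefore don't explain the result.

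You could conclude that Tempol, at this dose and given during conditioning, prevented cocaine place preference from developing in male rats. Cocaine added about 170 seconds after saline pretreatment and essentially nothing after Tempol, and because the test is drug-free, the difference reflects what happened during conditioning. Analyse the change scores by two-way ANOVA and report the pretreatment-by-cocaine interaction with its confidence interval. The four groups answer your question, so go ahead and order the animals.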